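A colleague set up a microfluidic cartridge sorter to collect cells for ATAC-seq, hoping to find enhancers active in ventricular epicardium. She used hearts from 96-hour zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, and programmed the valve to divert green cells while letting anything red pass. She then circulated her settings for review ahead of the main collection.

Some epicardial cells on the ventricle carry dim mCherry at this age, whichever instrument reads them. Rejecting everything red removes their chromatin and probably tilts the peaks toward outflow tract epicardium. She should first map double-positive cells in single confocal sections of intact, same-age hearts, especially as the evidence for this pattern is slim. If they are epicardial, she should divert all live, green singlets, including the faintly red ones. Trimming away the outflow tract before dissociation will then keep that region out of her libraries.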